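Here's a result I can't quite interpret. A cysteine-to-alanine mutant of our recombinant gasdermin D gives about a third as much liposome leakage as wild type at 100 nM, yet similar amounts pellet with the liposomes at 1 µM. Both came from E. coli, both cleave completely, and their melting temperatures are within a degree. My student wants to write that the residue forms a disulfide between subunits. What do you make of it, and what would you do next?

The mutant is less active, but nothing here demonstrates a disulfide. Binding was measured at ten times the leakage concentration, where saturation could hide a defect, and pelleting can also reflect aggregation. If this is Cys191 (mouse Cys192), alanine could simply impair membrane insertion or assembly. It could also remove a lipid anchor, since even E. coli protein can be S-acylated there.

I'd first titrate both proteins from 25 nM to 1 µM, measuring leakage and flotation at matched lipid concentrations. Then compare leakage with and without 5 mM DTT. A drop wouldn't prove a disulfide, because reductants can suppress membrane association at low nanomolar protein. Neither this nor acylation is seen in every lab, so check yours by including DTT in the flotation comparison and running acyl-RAC on both proteins, with and without hydroxylamine.

Also run membrane-bound samples on nonreducing and reducing gels, adding NEM before SDS to prevent artefactual disulfides. Look for reducible oligomers specific to wild type. For now, your student can write that the substitution reduces leakage.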